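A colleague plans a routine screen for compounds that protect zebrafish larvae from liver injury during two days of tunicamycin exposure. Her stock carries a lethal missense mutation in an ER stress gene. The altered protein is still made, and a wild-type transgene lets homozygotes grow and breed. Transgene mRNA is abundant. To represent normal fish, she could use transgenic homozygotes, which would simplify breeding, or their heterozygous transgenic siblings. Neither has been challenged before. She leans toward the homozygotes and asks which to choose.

The weak point in her plan is that growth and fertility cannot establish full function under stress. Abundant mRNA cannot establish abundant protein, either. In eIF2α S51A mice, transgene-rescued homozygotes look healthy yet die after a tunicamycin dose that most heterozygous carriers survive, probably because they have too little wild-type protein. That makes failure a risk in her fish, although neither the deaths nor their timing can be assumed. Her screen could end up measuring protection of a partly defective mutant.

The heterozygous siblings retain an endogenous wild-type allele and are the better default. She should add wild-type larvae if the gene may be haploinsufficient, and score homozygotes separately.

If easier breeding matters enough, she can first expose a small batch of each genotype side by side for the full two days, following survival, visible condition and liver injury with humane endpoints. Any match must also hold on her screening readout, and be rechecked when the stressor, dose or duration changes. Until then, she should screen in the heterozygous carriers.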